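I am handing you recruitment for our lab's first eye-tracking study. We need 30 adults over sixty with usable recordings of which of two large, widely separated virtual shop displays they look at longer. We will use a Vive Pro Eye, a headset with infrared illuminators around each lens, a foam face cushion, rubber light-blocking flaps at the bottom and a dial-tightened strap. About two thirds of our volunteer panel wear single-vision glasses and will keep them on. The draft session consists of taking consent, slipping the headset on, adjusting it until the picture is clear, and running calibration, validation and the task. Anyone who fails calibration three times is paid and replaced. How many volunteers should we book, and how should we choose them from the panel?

The booking number depends on the fraction who give usable recordings, so I would start with what produces one. The illuminators must light the eye, the cameras must see the pupil and reflections, and calibration must map those onto the scene. A participant can see a perfectly clear picture while that chain is broken.

Age could interfere through drooping lids, small pupils or lens implants. I expect a few losses, but your displays are large and far apart, so an error of a few degrees should rarely change which one wins. Single-vision lenses can add glare, but they lack the changing optical zones of progressives. Neither concern justifies excluding two thirds of your panel and making the sample less representative.

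The way the headset goes on worries me more. As it slides over glasses, the frames could catch the rubber flaps and fold them inward over the lower illuminators. The wearer would still report a clear picture, because the centre of the lens is open. Repeating calibration would leave the obstruction where it was, so three failures could be one fitting error counted three times. You would then record a trackable person as unusable and probably blame the glasses. I am inferring this from the layout you describe, and cannot say how often it will happen.

It could matter a good deal, though. For illustration, if half the glasses wearers and a tenth of the others failed, you would need about 48 people to get 30. At 85 percent success overall, you would need about 36.

So change the fitting step. Loosen the dial fully, bring the headset straight onto the face over the glasses, and look from below to see that the flaps lie clear of the illuminators before tightening. Refit in the same way after any failed calibration.

With that in place, book 40, which allows for a few absences, and stop at 30 usable recordings. I am moderately confident that will be enough. Draw them at random from the panel's over-sixties, with glasses wearers in their natural proportion.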